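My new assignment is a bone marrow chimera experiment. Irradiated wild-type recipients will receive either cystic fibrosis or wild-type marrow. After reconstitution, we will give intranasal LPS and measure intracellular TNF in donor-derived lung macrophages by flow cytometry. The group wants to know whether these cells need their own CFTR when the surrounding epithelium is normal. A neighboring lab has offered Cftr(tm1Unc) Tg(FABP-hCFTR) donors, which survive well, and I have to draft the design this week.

Most people would accept those mice, genotype them and transplant, assuming that a gut rescue stays behind with the gut. But the transgene travels in the marrow, and this strain's macrophages express it. Both sets of recipients would probably have CFTR-positive macrophages, so I could miss a real effect. Adding recipients or putting the transgene into the controls would not remove that CFTR, and another colony would probably express it too.

My main decision, then, is to find transgene-free donors with wild-type littermates. Nulls would do, as would F508del or G551D, once I have checked that they are not gut-corrected. If obstruction makes them impractical, I will use LysM-Cre deletion with Cre-matched controls and measure how complete it is.

Next I will sort donor-derived macrophages from reconstituted lungs and treat their RNA with DNase. I need one mouse-specific assay over the disrupted region and another that picks up human CFTR. Wild-type macrophages, human epithelial cells expressing CFTR, and wells without reverse transcriptase will go on the same plate.

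Should homology force me into cross-species primers, amplification there with a negative mouse assay would implicate the transgene. I would sequence the product to rule out leftover mouse message. For abundance, I subtract the reference gene Ct from the CFTR Ct to get ΔCt, subtract wild-type ΔCt from mutant ΔCt to get ΔΔCt, and take 2^(−ΔΔCt). That holds only if both species amplify about equally efficiently.

Then I will check protein using an antibody reactive with both species, preferably beside known transgene-free null cells. A point mutant may still make RNA and protein, so it would need a functional test instead.

Any data our neighbors share will be described as mouse Cftr-null with probable human CFTR expression, pending repetition in verified cells. I cannot claim that the transgene restores function, since that is unproven, but my design must not depend on its being inert.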